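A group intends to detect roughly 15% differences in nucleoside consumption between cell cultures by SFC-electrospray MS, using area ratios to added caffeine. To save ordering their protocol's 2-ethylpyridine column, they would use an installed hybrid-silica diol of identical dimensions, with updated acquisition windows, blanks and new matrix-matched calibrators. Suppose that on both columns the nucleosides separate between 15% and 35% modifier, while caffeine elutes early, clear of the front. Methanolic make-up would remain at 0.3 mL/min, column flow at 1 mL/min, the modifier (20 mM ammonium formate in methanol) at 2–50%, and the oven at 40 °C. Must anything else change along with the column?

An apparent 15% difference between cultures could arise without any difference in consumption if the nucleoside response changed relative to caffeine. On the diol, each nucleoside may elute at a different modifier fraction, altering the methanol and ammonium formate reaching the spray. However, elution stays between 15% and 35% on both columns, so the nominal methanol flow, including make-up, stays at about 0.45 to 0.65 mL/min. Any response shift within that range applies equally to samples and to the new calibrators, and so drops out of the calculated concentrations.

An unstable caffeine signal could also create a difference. Caffeine alone reaches the source while the mobile phase is nearly all carbon dioxide, so fluctuations peculiar to that part of the run would pass into every ratio. New calibrators would correct its average response but leave its scatter. Is its area repeatable on the diol? Nothing in the settings shows whether it will be.

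As a matter of observation, an early caffeine peak can give erratic areas on a diol from a 2% start, even with make-up flow and reproducible retention, when it behaves well on 2-ethylpyridine. The scatter, which may come from a pulsing spray, can rival the 15% effect being sought. Beginning at about 10% modifier can lessen it, though support for that figure is preliminary and other interfaces may behave differently.

The gradient should change to 10–50% along with the column, which still starts below the first nucleoside. The group should first compare six spiked-medium injections at each start for resolution and for precision of raw areas and ratios. Should caffeine fall into the front or still worsen precision, they should substitute a labelled standard that elutes among the nucleosides.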